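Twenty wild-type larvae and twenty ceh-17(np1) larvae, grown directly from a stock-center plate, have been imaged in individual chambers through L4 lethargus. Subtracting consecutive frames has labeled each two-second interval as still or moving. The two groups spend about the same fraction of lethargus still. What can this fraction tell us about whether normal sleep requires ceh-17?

The usual calculation subtracts the wild-type mean from the mutant mean and assigns the difference to ceh-17, but each worm inherits a whole genome. Let G be the mutation's effect in a wild-type background, and B the further change caused by the stock's background. Then

observed difference = G + B + sampling error.

Replication shrinks only the last term. Here G is negative and B roughly cancels it. The stock carries fln-2(ot611), a candidate source of B, although other variants could be responsible.

Finding G therefore requires removing B. Genotype fln-2 in all strains, including crossing males, backcross to verified wild type, and retain np1 while losing ot611. Record this line alongside both parents, expecting its quiescence to be lower. Reintroducing ot611 alone would test whether it explains B.

A fraction also discards the order of events. To recover it, call still runs exceeding six seconds sleep, and pair each duration S with the preceding motion duration M. Fit S = a + bM with genotype-specific coefficients and a random effect for worm, then test the slope difference. Wild type has positive b, and this compensation is impaired in both stock and outcrossed mutants.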